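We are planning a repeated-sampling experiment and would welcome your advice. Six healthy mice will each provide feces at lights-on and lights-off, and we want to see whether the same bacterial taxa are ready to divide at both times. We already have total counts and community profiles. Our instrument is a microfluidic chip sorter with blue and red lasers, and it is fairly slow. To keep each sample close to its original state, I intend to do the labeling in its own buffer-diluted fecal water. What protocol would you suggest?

Mix that fecal water 1:1 with autoclaved, reduced brain heart infusion broth containing hemin before you add cells. This matters more than any instrument setting. On its own, supernatant from a tenfold dilution leaves mouse fecal bacteria essentially unlabeled by EdU, the thymidine analog you will use to mark new DNA. The probable reason is that they cannot replicate in it. You would be pairing two blanks from every mouse. With half broth, expect roughly the labeling that full broth provides.

Process each collection immediately, under anaerobic conditions up to fixation. Make a 1:10 slurry in PBS reduced with L-cysteine at 1 mg/mL. Discard the debris after one minute at 700 × g, and bring down the bacteria with three minutes at 6,000 × g. The liquid above them is what you mix with broth.

Wash the pellet, resuspend it in reduced PBS and add one volume to nine of your mixed medium. Give it three hours at 37°C with 20 µM EdU. Follow with 40% ethanol fixation, a click reaction using 5 µM far-red azide, a wash and SYBR Green staining.

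Run a trial at both times of day, since the recipe has been established in only one laboratory. Include cells labeled in broth alone, and cells clicked without ever receiving EdU. If only the broth sample labels, troubleshoot the medium first.

To see whether your chip is fast enough, take positives as a fraction of all DNA-stained cells and deduct the no-EdU fraction. Multiply by event rate and recovery, then divide your desired cell count by that product to obtain the sorting time.

Submit the fresh community, unsorted incubated cells, sorted positives and sheath fluid for 16S sequencing. Calculate enrichment relative to each sample's incubated cells, as incubation shifts proportions and loses rare members. Then compare times within each mouse.

Describe any difference as a change in replication potential, because three hours with nutrients may mask the rhythm in the animal. Abundant, quick growers will be favored, so test an isolate's ability to label before drawing conclusions from its absence.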